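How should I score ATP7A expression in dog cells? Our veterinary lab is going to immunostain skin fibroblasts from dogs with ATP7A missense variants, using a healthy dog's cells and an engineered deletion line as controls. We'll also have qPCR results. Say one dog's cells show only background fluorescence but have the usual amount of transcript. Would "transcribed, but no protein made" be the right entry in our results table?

You would need a Western blot first. Run that dog's lysate beside equal amounts from your healthy and deletion lines. Human fibroblasts with ATP7A missense variants can look blank yet give a normal band, so allow for that possibility in dogs. Your qPCR cannot decide it, since normal transcript amounts can accompany either normal protein or exon skipping with none detectable.

If the band is normal, enter "protein present, location unresolved". If it is weak or missing, sequence RT-PCR products across the mutated exon. Until you blot, enter "not detected by staining, protein level unknown".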